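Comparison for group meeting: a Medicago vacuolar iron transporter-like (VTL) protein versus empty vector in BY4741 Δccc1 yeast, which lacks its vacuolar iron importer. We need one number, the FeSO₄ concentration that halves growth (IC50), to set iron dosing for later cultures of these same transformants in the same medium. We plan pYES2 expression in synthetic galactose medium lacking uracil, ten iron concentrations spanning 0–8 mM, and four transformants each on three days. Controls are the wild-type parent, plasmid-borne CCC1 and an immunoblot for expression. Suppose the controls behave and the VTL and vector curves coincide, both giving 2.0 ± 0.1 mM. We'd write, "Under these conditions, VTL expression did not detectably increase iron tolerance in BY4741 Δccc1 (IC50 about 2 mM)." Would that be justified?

The first concern is how much of the added iron reaches the cells. Ferrous iron can oxidize and precipitate, and millimolar FeSO₄ can acidify the medium, so 2 mM added need not mean 2 mM available. That would matter for an intrinsic toxicity threshold. Here, the number will guide FeSO₄ additions to the same transformants in the same medium, so that chemistry is already included in it.

Iron entering the cytosol should then be more toxic without Ccc1 to sequester it. Could the assay miss a rescue? The wild-type parent and plasmid-borne CCC1, behaving as supposed, show that restored vacuolar storage produces a visible shift. Galactose induces the construct, uracil omission maintains selection, and the immunoblot confirms that the protein is made.

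The protein might nevertheless fail to move iron into the vacuole because it misfolds, reaches another membrane or lacks a plant partner. An expression burden might also offset a small benefit. These possibilities would undermine a claim that VTL cannot transport iron, but the proposed sentence says only that expression did not detectably improve tolerance in this strain under these conditions. It remains true in each case, and a localization experiment would change neither the wording nor the dose.

As for the readout, 2 mM lies well inside the tested range, and four transformants on three days cover clonal and daily variation. An effect within the 0.1 mM uncertainty could be missed, which "detectably" allows for. Because the whole curves coincide, the shared IC50 is not hiding a difference at other tested doses.

On those results, the statement is justified as written. The experiment should go ahead unchanged, with about 2 mM serving as the working IC50 for the later cultures.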